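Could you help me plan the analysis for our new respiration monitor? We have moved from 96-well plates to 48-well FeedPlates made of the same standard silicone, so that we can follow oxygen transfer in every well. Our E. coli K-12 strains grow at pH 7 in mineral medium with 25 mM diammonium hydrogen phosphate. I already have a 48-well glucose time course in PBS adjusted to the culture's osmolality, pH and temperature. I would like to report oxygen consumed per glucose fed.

Each oxygen plateau reflects cells burning glucose as osmosis brings it out of the silicone. Changing the well size leaves that material's ammonium sensitivity in place: from around 20 mM upward, assayable delivery is roughly halved. You have 50 mM, so dividing by the PBS rate would probably make your ratios about half what they should be.

Here is my plan.

1. Most importantly, replace the PBS series with one in your full, sterile mineral medium. Use the 48-well plate at your usual filling volume, shaking and temperature.

2. Spread sampling across the run, taking three fresh wells each time and accounting for evaporated water gravimetrically.

3. Regress glucose mass on time, retaining an intercept for the opening burst. Find where your own curve bends and fit below that point, because 96-well rates, intercepts and saturation limits need not carry over.

4. Select the low oxygen plateau after batch growth, and verify that glucose is nearly absent there.

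5. Multiply the volumetric oxygen transfer rate by the liquid volume, then divide by the new slope, with both in moles per hour.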